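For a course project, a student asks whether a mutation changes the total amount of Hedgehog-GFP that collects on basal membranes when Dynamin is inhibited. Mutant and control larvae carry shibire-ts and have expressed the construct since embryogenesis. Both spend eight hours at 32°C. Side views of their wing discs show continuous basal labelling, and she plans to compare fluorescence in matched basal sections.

**1. When would basal sections give a misleading picture?**

They mislead when the target is newly made Hedgehog. Protein induced together with the block forms apically biased puncta without basal membrane accumulation, so planes chosen from constitutively expressing discs would miss much of it.

**2. Does that concern apply to her discs?**

It does not. Expression has run since embryogenesis, and she is asking about the total basal pool, whatever its age. Basal accumulation is expected with this history, and her side views confirm that she is looking at the right level. She has no need to add timed induction.

**3. How should she make the comparison?**

She should proceed as planned, using identical, unsaturated acquisition settings and the same depth relative to the basal surface. In equal regions beside the source, she subtracts background from mean membrane intensity to obtain one value per disc, and then compares genotypes. She can report any difference as a change in basal accumulation after the block under constitutive expression.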